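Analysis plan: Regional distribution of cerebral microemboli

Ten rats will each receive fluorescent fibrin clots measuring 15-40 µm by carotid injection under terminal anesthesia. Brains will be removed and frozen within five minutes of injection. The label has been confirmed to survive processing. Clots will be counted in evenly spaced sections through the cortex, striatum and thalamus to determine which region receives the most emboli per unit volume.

Clot counts will be analyzed directly as a measure of initial lodging. Clearance undermines such counts when rats survive for many hours or days, because small fibrin clots can disappear within 24 hours. These brains are frozen within minutes, leaving little time for loss. No clearance time course or bead correction is needed.

An observer will outline each region in the injected hemisphere with the clot channel hidden, then count clots using fixed size and intensity thresholds. Regional density will equal the count divided by the volume searched. Animals with few or no clots anywhere will be reported as failed injections and excluded under a threshold set beforehand.

Counts will be fitted with a negative binomial mixed model, with region as a fixed effect, rat as a random intercept and log sampled volume as an offset. Comparing regions within animals accounts for differences in overall delivery. We will report density ratios with 95% confidence intervals, adjusted for the three pairwise comparisons. Conclusions will concern where clots first lodge.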